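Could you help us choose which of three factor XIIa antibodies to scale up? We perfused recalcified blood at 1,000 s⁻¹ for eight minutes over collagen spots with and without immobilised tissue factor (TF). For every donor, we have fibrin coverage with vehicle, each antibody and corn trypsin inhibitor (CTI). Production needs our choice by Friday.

Most people would rank them on plain collagen, assuming TF bypasses factor XIIa. But collagen alone usually leaves too little fibrin to separate candidates, while fibrin on TF can remain partly dependent on factor XIIa.

Rank on collagen/TF instead. Calculate vehicle minus antibody coverage within donors, report baselines, and favour the largest consistent reduction at matched concentrations. Inhibition there does not by itself imply poor selectivity.

Experience varies between labs, so first confirm that CTI lowers fibrin on your TF spots. If it doesn't, retitrate TF before choosing.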